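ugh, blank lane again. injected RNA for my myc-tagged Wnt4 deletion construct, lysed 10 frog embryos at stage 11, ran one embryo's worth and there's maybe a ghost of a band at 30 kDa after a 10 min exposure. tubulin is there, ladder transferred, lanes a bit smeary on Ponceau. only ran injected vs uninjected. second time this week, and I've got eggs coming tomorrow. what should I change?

My best bet is that yolk is spoiling the lane and hiding a weak signal. Tomorrow, clean up the lysate and inject some siblings with a myc-tagged RNA known to blot well.

Lyse on ice in 10 to 20 µl per embryo of 1% NP-40 buffer with protease inhibitors. Spin at top speed for 10 minutes at 4°C, take the clear layer between lipid and pellet, and spin again. Load one to two embryos' worth, reduced. Keep the pellet, since misfolded Wnt can end up there.

The control tells you where to look next:

- If it's blank too, suspect detection. Use fresh anti-myc overnight at 4°C, starting at 1:1000, with fresh secondary and sensitive ECL.
- If only yours is blank, suspect the RNA. Check it on a gel today, confirm it was capped and the template cut beyond the polyA signal, and inject 500 pg and 1 ng.
- If the RNA is good, check that the tag is in frame and isn't ahead of the signal peptide, where it would be cleaved off.

The ghost may be real if it fits your predicted size, is absent from uninjected embryos and strengthens with dose. Freeze spare embryos so that, if it stays faint, you can immunoprecipitate from 20 to 30, using a nanobody resin to avoid light chain near 25 kDa.

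If everything checks out and your deletion is C-terminal, the protein may accumulate poorly. Compare it with identically tagged full-length Wnt4, and try a few nearby endpoints if yours is much fainter.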